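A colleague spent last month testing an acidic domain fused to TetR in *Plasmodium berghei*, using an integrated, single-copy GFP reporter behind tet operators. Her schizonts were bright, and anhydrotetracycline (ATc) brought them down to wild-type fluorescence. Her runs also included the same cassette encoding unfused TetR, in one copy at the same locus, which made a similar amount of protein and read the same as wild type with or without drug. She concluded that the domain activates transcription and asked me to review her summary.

Most people would begin by attributing the fluorescence that ATc removes to the domain, as she did, and here that is right. The reading goes wrong when TetR drives the reporter by itself, as it can in *P. berghei*, because the drug then removes TetR's contribution too. Her matched line with unfused TetR makes the protein yet sits at autofluorescence, so there is nothing extra to subtract. She should report the untreated mean minus the treated mean, with its uncertainty across independent experiments, and keep her conclusion as written.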